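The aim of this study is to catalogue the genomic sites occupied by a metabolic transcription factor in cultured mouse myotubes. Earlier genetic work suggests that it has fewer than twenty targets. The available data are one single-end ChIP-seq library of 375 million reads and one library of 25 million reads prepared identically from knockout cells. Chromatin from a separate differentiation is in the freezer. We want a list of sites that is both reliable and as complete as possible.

**Primary analysis.** We will call peaks on five random ChIP subsets of 30 million reads. At a fifteenfold excess over the control, leaving normalization to MACS2 can forfeit roughly half the sites that subsampling recovers. Subsets will be drawn before deduplication with `samtools view -b -s 1.08`, using seeds 1 through 5, and called against the knockout at q = 0.05.

**Diagnostic.** Because this behavior is sparsely documented and its cause is unsettled, we will also call the entire library. If that yields fewer peaks, it will not define the catalogue.

**Completeness.** Each subset will be called again with `-p 0.001 --scale-to large --nomodel --extsize L`, taking fragment length L from strand cross-correlation. Every pair of lists will undergo irreproducible discovery rate analysis, and we will retain peaks consistently passing 0.01. Agreement with the primary calls will suggest that strict thresholds are not responsible for a short list. Disagreement will prompt other subset depths.

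**Validation.** Subsets inherit their library's artifacts, so we will test the frozen chromatin by ChIP-qPCR alongside knockout material. Weak sites noticed only by browsing related genes will be reported separately.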